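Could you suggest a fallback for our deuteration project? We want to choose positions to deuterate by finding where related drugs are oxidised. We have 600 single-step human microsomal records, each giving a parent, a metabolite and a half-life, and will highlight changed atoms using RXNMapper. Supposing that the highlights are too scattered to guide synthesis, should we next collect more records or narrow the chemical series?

Before doing either, consider that you are asking an algorithm to trace where every piece of a product came from while showing it only some of the supplies. It may fill the gap with a piece taken from elsewhere, so that one real change appears as several. More examples would repeat that error.

Your records lack the oxygen donor. If a parent's carbonyl oxygen is matched to the new hydroxyl, the carbonyl lights up along with the true site. Metabolism would look more scattered than it is, and you might abandon a series that has one good position to deuterate.

I would change the alignment first. With co-reactants omitted, RXNMapper's exact-match rate falls nearly twenty points below that of plain maximum common substructure (MCS) alignment, and partly right labels are about three times as common. Misassigning existing atoms to added groups is probably why, although the evidence is narrow. LocalMapper performs about as well as MCS and would make a sensible second opinion.

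Rerun the same 600 pairs with MCS. Where the metabolite contains the whole parent, highlight only the atom that gains a neighbour, plus its symmetry equivalents. Review complex changes by hand. If mapping caused the scatter, the highlights should now gather on fewer positions.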